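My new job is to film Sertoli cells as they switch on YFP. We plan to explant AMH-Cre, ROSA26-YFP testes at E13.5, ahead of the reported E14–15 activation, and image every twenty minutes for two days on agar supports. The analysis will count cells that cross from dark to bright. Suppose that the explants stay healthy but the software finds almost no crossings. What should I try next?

This method detects only a transition, and its recording window is placed by a published date. An empty record could mean that nothing has happened yet or that everything happened already. The second is easy to overlook, although a reported date is merely an age by which the change was detectable. The real beginning can lie anywhere before it.

In our movies, cells that were fluorescent in the first frame would never count as crossings. I might blame the medium for silencing Cre, or film for longer, and spend litters moving further from the event.

AMH-Cre can have the reporter on in essentially all Sertoli cells by E12.5, as judged by antibody staining. A targeted protein can then disappear about a day later, well ahead of the quoted window. Other labs' findings are mixed, so I need to check ours. I'll inspect the raw first frames against a Cre-negative explant, then immunostain freshly fixed E12.5 testes for YFP. If labeling is complete, I'll collect E11.5 gonads and sex the embryos by PCR. That stage isn't known to be negative, so I may have to go younger still. Filming will start from the latest stage that proves unlabeled.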